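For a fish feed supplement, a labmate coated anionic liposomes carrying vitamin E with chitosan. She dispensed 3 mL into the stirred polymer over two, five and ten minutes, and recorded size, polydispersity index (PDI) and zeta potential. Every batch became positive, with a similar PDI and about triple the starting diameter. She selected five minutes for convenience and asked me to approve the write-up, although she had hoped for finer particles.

Batches can resemble one another like this when all have had time to aggregate. The earliest vesicles pick up chitosan and become positive, then probably adhere to negative vesicles dispensed afterward. Spare polymer alone does not stop that. Her shortest run still took two minutes, so she has never seen what happens when all the vesicles switch charge almost together. I would request the following work before approval.

She should begin by measuring size, PDI and zeta potential on the uncoated stock. She should keep adding liposomes to excess chitosan, with brisk stirring. Equal volumes, 5 mM lipid and 1000 rpm for 30 minutes are reasonable starting conditions borrowed from Eudragit S100 coating, although chitosan needs its own mildly acidic buffer.

The decisive experiment sets her five-minute addition against 250 µL/s and one immediate injection, each in replicate. Duration equals volume divided by rate, so her 3 mL takes 12 seconds at 250 µL/s. She should select whatever reliably gives the least growth in size and PDI. Convenience should decide only if the injection also offers nothing. If speed wins, larger batches should keep a similarly brief addition, as far as mixing allows.

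If clumping continues, she can stir harder, use a more dilute suspension or include more charged lipid. She should also try reduced and increased chitosan with everything else fixed. Aggregation can occur somewhat below 1 mg/mL, while a few mg/mL can give larger or less uniform particles. Those rough guides apply to slow addition and may shift with injection.

Last, she should obtain electron micrographs, since clusters can survive at a good PDI. A positive zeta potential confirms adsorption but cannot rank the rates. The advantage of speed rests on a single S100 formulation, so only her own batches can show how much chitosan coating gains.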